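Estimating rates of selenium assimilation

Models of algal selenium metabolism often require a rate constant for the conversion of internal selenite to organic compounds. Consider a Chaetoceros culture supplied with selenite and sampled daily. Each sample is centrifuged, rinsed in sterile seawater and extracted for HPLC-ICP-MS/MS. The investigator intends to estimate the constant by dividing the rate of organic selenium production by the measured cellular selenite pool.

Wash every sample three times by centrifugation in saline containing 25 mM sodium phosphate before using its selenite content in a model. Seawater rinses can leave adsorbed selenite, which enters the denominator. If half the measured pool is external, the constant comes out at half its true value, however good the fit.

Prepare the phosphate in 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, without calcium or magnesium. Sediment the culture at 5,700 × g for 20 minutes and each wash at 3,800 × g for 10 minutes, keeping everything at 4 °C. Transfer the final pellet directly to liquid nitrogen. Organic species largely survive this treatment.

Because the procedure is not established across species or growth stages, verify it at early and late time points. Compare extracts after one, two and three washes with and without phosphate, seeking a floor in selenite per cell and constant organic peaks. Rinse liquids cannot reveal what remains bound. Even wash-resistant selenite is not proven to be internal, so state that assumption alongside the fitted constant.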